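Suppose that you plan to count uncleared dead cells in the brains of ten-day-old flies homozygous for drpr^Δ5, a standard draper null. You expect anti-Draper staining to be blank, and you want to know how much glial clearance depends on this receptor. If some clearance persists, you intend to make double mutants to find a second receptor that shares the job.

The null status here rests on reputation and a blank stain, yet Δ5 removes the promoter while sparing the coding sequence.

**1. Why is the stain insufficient?**

Δ5 brains stain negative, but adult head blots show bands matching the short isoforms Drpr-II and Drpr-III. These could be Draper or antibody cross-reaction. The frameshift drpr^CR1 also stains negative and has more Drpr-III than wild type, so switching to it would not provide a null.

**2. What should come before the double mutants?**

Blot head lysate with the C-terminal antibody 5D14 at 1:500, alongside wild type and, if available, a confirmed protein null to expose nonspecific bands. Then count dead cells in age-matched wild type, homozygotes and Δ5 over a deficiency covering draper.

**3. How do the counts guide the next step?**

Equal counts in the two mutant genotypes do not exclude residual activity, but more corpses over the deficiency suggest it. In that event, first try deleting the coding region, verify protein loss, and score that null before pursuing another receptor.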